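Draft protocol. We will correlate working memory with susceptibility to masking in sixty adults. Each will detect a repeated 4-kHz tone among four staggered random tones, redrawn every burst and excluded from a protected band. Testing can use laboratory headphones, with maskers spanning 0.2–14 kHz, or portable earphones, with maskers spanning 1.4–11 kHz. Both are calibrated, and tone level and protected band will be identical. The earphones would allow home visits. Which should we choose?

Comments. The options differ in how closely the competing items surround the one to be found. When competitors are widely scattered, some observers can set them aside almost entirely while others cannot. Crowding them together can remove that advantage, probably by making them more confusable with the target.

Your correlation depends on exactly those differences between people. With the earphone range, good listeners would lose a great deal, while heavily masked ones might barely change. A weak correlation could then be read as showing that memory is irrelevant, when the stimulus had compressed the scores.

Choose the headphones. Restricting this sparse masker to about three octaves around the signal can add roughly 20 dB of masking, far beyond the few decibels due to density. It brings thresholds to the level produced by tones inside the protected band, and can roughly halve the spread among listeners. These sizes rest on limited evidence.

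1. Keep 0.2–14 kHz for the main measure.
2. Express every threshold relative to that person's threshold in quiet.
3. If home visits remain attractive, first interleave both ranges on the headphones in the same pilot listeners, allowing 20 dB more for the narrow tracks.
4. Compare the spreads, and do not pool scores across ranges.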